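It would be easy to call a glucocorticoid inactive when it fails to make purified rat insulin-producing cells divide. But cells left about a week in serum-free culture can stop responding, for unknown reasons, although an early dose works.

Dates matter in cereals too. Fluorescence from frozen and thawed leaves predicts winter survival better in late winter than just after hardening, possibly because natural frosts alter their membranes. Both assays partly report what the material lived through beforehand.

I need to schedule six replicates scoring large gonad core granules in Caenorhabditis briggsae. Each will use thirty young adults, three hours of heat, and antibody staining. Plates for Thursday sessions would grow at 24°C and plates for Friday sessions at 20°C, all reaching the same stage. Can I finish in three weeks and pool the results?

My two incubators, like culture age or winter exposure, give the batches different pasts. If Thursday's worms respond less, pooling would lower the mean and disguise a systematic effect as noise.

In C. elegans, 24°C rearing almost removes large heat-induced core granules while sparing oocyte granules and heat-shock reporter induction, so that assay needs worms raised at 20°C. For C. briggsae this is only a suspicion. I'll schedule all six replicates at 20°C from hatching, even if that takes longer. Before admitting any warm batch, I'd split one stock between the incubators, heat stage-matched adults together, and require similar core scores.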